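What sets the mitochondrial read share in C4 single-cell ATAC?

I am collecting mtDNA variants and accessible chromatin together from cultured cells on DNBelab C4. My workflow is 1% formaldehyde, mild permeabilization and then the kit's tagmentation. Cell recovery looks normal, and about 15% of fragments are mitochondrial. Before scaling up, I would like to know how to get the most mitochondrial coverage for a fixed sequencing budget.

**Best answer:** Your biggest gain should come from changing fixative. Formaldehyde works on 10x, but its crosslinks are suspected of stalling amplification in C4 droplets. Methanol avoids crosslinking and can triple or quadruple your mitochondrial share while improving transcription start site enrichment. Extra sequencing would leave that share where it is.

Start by resuspending washed cells in 1 mL of precooled absolute methanol. After 10 minutes on ice, spin, rinse with 1 mL of cold PBS and respin, both at 300 × g. Next, incubate for 10 minutes on ice in 100 µL of lysis buffer (10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA, 0.1% NP-40). Skip Tween-20 and digitonin. Do three 1 mL washes at 400 × g in the same mixture minus NP-40, at pH 7.4. Centrifuge for 5 minutes at 4°C throughout. Transfer to PBS with 1% BSA, count by DAPI and tagment.

This has not been widely replicated, so split one culture between the two fixatives and compare them at equal depth before committing.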